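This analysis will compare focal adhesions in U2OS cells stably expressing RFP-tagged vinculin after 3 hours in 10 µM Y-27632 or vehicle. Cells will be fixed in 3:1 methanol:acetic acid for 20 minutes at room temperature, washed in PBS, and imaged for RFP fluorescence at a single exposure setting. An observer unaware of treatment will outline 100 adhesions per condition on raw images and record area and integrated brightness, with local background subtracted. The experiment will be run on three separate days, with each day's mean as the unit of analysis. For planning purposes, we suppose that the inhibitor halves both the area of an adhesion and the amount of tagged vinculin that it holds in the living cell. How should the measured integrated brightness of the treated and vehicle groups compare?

Let's start with what we would see if the tag survived. Integrated brightness tracks the amount of fluorescent vinculin, so half the protein in half the area gives the same brightness per pixel and a treated-to-vehicle ratio of 0.5.

Now we follow RFP through the fixative. It fluoresces only while its folded barrel holds the chromophore rigid. We are applying 75% methanol with roughly 4 M acetic acid and essentially no water, which should unfold and precipitate it within seconds to a few minutes. We leave it for twenty. PBS can reverse mild acid quenching, but it will refold little precipitated protein.

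Could enough survive? If an adhesion starts at roughly five times the cytoplasmic signal and we keep an optimistic few percent of its fluorescence, it will be hard to distinguish from autofluorescence. Our observer would then be outlining debris or the brightest remnants, which would also distort the areas.

So we should expect both groups to be near zero after background subtraction, with no reliable twofold difference and probably too few visible adhesions to outline. We should instead fix in 4% formaldehyde in PBS for 10 to 15 minutes and compare one dish before and after fixation. Then we can expect a ratio near 0.5.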